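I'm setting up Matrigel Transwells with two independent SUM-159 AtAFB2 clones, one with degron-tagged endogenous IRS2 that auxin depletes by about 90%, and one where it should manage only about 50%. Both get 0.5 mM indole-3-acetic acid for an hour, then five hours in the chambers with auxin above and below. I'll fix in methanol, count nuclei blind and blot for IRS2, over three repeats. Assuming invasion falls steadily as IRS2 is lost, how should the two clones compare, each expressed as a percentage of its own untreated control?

Your untreated controls lack auxin, so any direct effect on viability or movement would be counted as IRS2 dependence. However, 0.5 mM is a standard degron dose that mammalian cells generally tolerate for much longer than six hours. Both clones also receive the same exposure, so a 10% penalty would multiply both results by 0.9 and preserve their order. Hiding the difference would take near-paralysis, which is unlikely. Parental cells with and without auxin would measure any small offset.

Slow depletion could also let cells invade before losing IRS2. AtAFB2 typically clears targets with half-times of roughly tens of minutes, so most of the loss should occur during pretreatment or early in the five-hour assay. Auxin is in vast excess and present on both sides, so IRS2 should not rebound.

Expect both clones to invade less than their own controls, with the 90%-depleted clone falling further. If invasion were strictly proportional to IRS2, they would retain about 10% and 50%, respectively. Any IRS2-independent invasion raises both figures: if 40% were independent, for example, you would see roughly 46% and 70%. The ranking is predictable, while the exact percentages depend on that relationship.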